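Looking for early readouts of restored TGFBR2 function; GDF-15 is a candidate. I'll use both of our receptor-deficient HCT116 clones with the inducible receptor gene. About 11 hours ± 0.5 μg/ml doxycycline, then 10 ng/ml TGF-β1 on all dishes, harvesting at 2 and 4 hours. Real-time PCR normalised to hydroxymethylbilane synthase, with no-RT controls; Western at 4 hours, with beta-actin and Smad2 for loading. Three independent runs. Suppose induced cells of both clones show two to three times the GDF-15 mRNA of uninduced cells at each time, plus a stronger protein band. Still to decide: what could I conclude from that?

Let's follow a cell through the day. Doxycycline enters, the transgene switches on, and receptor accumulates at the surface over several hours. At hour 11 we add TGF-β1, Smads are phosphorylated within the hour, and we harvest while early transcripts and their proteins should be accumulating. The uninduced cell gets the same ligand and handling but can barely respond.

Our induced cell has also spent 13 to 15 hours in doxycycline, which can inhibit mitochondrial translation, and GDF-15 responds to mitochondrial stress. Could that give us the whole increase? We are using about 1 μM, whereas a strong stress response generally takes around ten times that or more, and low-dose metabolic effects tend to develop over days as existing respiratory proteins are diluted. A two- to threefold rise from this short, low exposure is unlikely. Both clones would share such an effect, so our reassurance comes from dose and timing. Parental cells with and without doxycycline would check it cheaply.

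Now, what does the cell do while waiting for our ligand? Its new receptors may already encounter TGF-β from serum or its own secretion, so some of the rise could precede our addition. Much of that TGF-β is latent, and any signal it gave would still pass through the restored receptor. This limits what we can say about onset without undermining the readout.

We could reasonably conclude that restoring TGFBR2 raises GDF-15 mRNA and cellular protein in the presence of TGF-β1, making it a useful early readout in this system. Agreement between clones argues against a clonal quirk, and the Western shows that the change reaches protein. We would not yet have shown direct Smad regulation or increased secretion. To claim that the rise occurs within two hours of ligand addition, we would add time-zero and no-ligand dishes.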